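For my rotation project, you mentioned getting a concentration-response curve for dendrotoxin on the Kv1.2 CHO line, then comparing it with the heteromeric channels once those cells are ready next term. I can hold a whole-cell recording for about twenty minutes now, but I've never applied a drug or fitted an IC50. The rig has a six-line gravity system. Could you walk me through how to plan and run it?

Apply increasing concentrations cumulatively to each cell, using one line for control and five for toxin. Assuming you have alpha-dendrotoxin, start with 0.3, 1, 3, 10 and 100 nM, as the IC50 should be low nanomolar. Check the label, because dendrotoxin-K prefers Kv1.1.

Make a 100 µM stock and freeze dated, single-use aliquots in low-binding tubes. Reserve an unopened dry vial of that lot for next term, because dissolved toxin may weaken even when frozen, inflating your IC50. Shelf life is uncertain, so use aliquots within about four weeks or recheck them on Kv1.2 near your original IC50. Dilute daily, with 0.1% BSA in every solution to limit sticking. Prime all lines without bubbles, match flows at 1 to 2 mL/min, and practise switching with high potassium to check exchange time.

Hold at -80 mV and step to +20 mV for 200 ms every 15 seconds, compensating series resistance by 70 to 80%. Get three minutes of stable baseline, then let each concentration reach a plateau. Low concentrations can take five minutes or more, so use two or three per cell rather than rushing. Run a few vehicle-only cells to measure rundown.

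Divide leak-subtracted current by baseline, aiming for five or six cells per concentration. In Prism or similar, fit fraction remaining against log concentration with a variable-slope Hill curve, fixing the top at one, and report the IC50 with its confidence interval. Next term, interleave a few Kv1.2 cells with the heteromers so that lost toxin potency can't pass for a channel difference.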